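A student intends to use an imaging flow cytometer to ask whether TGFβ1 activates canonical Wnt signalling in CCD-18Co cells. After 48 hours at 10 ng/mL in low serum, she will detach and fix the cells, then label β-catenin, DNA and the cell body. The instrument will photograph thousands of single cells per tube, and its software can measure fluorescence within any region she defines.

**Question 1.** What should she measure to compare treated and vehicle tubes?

**Answer.** She should use the nuclear:cytoplasmic ratio and back it with AXIN2 mRNA. The DNA mask gives the nucleus, and the cell mask minus the nucleus gives the cytoplasm. She subtracts each region's secondary-only background from its mean, divides nuclear by cytoplasmic, and compares tubes within each experiment.

**Question 2.** With so many cells, why isn't a gate for bright nuclei enough?

**Answer.** This treatment adds β-catenin to both compartments without starting canonical transcription. On any instrument, such cells would enter the gate, and counting more only makes the wrong answer look precise. Division removes a proportional gain.

**Question 3.** Not all labs see the same response. How should she check hers and decide?

**Answer.** She takes both readouts at 6 and 48 hours in matched serum. CHIR-99021 at 5 µM must raise AXIN2, and 48 hours of APC knockdown must raise the ratio over non-targeting siRNA, or she troubleshoots. If TGFβ1 raises AXIN2, she confirms probable activation with TOP/FOP. If it raises only brightness, she concludes that protein accumulates without detectable canonical activation.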